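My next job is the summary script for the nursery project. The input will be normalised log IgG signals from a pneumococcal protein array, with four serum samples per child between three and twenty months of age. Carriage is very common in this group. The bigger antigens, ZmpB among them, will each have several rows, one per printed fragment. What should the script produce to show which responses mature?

It has to draw every fragment against age before collapsing any rows. ZmpB is my reason: in heavily colonised infants, its N-terminal region stays bright while responses to the other fragments develop. Taking the maximum would erase that development, and the same fragment could win every time without raising any warning. Switching to the mean could still leave an almost level line.

I'll allow a single score where the plotted fragments travel together. Wherever the top one holds steady and others shift, I'll output the dominant region and the others separately.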